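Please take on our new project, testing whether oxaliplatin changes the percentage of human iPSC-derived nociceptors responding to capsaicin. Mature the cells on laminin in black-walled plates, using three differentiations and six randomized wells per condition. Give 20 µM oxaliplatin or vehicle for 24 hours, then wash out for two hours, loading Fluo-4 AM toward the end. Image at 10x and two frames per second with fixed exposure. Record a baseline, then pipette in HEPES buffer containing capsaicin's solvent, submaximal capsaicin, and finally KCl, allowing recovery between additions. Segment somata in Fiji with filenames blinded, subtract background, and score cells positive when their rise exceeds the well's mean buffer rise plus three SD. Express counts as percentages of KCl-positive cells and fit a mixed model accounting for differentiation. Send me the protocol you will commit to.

We can start with what each addition does to a sensory neuron beyond its intended purpose. Oxaliplatin may kill vulnerable cells, so percentages of KCl-positive cells describe the excitable survivors, which is a reasonable population for this question. Washout limits acute drug effects. Fluo-4 buffers calcium and brings some DMSO, but both groups get the same loading. Capsaicin desensitizes its receptor, yet we apply it only once, submaximally, and allow recovery before KCl.

The buffer addition is less innocent. It controls for solvent, but pipetting also delivers shear and possibly a brief temperature drop. Nociceptors can respond to both, and mechanical and cold hypersensitivity are characteristic effects of oxaliplatin. Changes built up over 24 hours could well outlast our washout, so treated wells may respond more strongly to buffer.

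Now look at the scoring rule. Each well's buffer response sets its own cutoff, and even a few strongly responding cells inflate the standard deviation. As a rough illustration, if a tenth of cells rise by 1.0 in ΔF/F and the rest stay flat, the cutoff becomes about 1.0, whereas a quiet well might have one near 0.1. An identical capsaicin response of 0.5 would fail in the first well and pass in the second. We could therefore miss sensitization or report a false decrease. The KCl denominator and mixed model cannot repair a definition of positive that moves with treatment.

I am confident that the rule is vulnerable, though unsure how large the bias would be in these cultures. We will keep the stated culture, dosing, imaging and addition sequence, with two changes. First, we will apply one ΔF/F cutoff to both conditions, fixed from pooled baseline noise before any addition, and report buffer responders separately so that handling responses are not read as capsaicin sensitivity. Second, we will deliver every addition slowly against the well wall, at matched volume and bath temperature, to reduce the risk of stimulating the cells ourselves.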